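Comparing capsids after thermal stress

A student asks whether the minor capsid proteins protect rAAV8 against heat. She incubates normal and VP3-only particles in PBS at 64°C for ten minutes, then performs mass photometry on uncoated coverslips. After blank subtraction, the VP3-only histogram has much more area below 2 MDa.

This area need not represent fragments. Capsids that repeatedly bind and unbind apparently create low-mass background, which blanks lack. Heat anchors VP1/VP2-containing particles to glass, leaving the still-mobile VP3-only particles looking more degraded. She should retain negative masses and compute unbinding/(binding + unbinding) in mirrored capsid windows for heated and untreated samples. Low-mass spreads of both signs that track this ratio suggest artifact, and fragments require confirmation by sedimentation velocity. Genome-sized peaks need a nuclease test. Rising empty fractions establish ejection only with verified empty-free material or an internal standard.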